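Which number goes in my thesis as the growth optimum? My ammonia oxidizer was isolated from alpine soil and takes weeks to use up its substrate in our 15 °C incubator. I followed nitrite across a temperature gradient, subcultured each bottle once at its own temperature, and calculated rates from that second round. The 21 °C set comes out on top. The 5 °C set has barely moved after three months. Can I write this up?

Not yet. Such organisms can lead early at an unsustainable temperature and still be slowing in round three, so one subculture proves little.

Continue 21 °C, the adjacent temperatures and 15 °C for three passages or more, keeping dilution and nitrite at transfer constant. Compare exponential slopes of ln(nitrite) against time. Your optimum is the fastest temperature whose rate and final nitrite hold steady relative to 15 °C. If 21 °C holds, keep it. Leave the 5 °C set running, since it may need a year.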